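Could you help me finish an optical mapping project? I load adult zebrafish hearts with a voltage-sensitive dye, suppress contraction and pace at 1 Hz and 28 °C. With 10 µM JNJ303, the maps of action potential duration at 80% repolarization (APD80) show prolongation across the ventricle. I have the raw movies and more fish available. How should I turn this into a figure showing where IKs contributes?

Hold off on labeling those maps IKs. JNJ303 blocks the human channel potently, but half-blocking zebrafish Kv7.1/KCNE1 takes more than ten times your concentration. Your prolongation is probably off-target, and APD80 cannot reveal that, because a delay at any earlier stage also increases it. Steps 2 and 4 matter most.

1. Extract APD25, APD50, APD80 and APD90, averaging about ten beats. Use recordings at baseline and at 10, 20 and 30 minutes. Image vehicle-treated hearts on the same schedule, since drift can rival a small drug effect.

2. Map APD80 − APD25 in milliseconds and summarize it for each heart. This estimates phase 3, which IKs block should lengthen. With JNJ303, expect APD25 to increase while this difference hardly moves.

3. Map APD25/APD80. Blocking IKs or IKr should lower it as the waveform becomes more triangular, so shape alone will not distinguish those two currents.

4. In fresh hearts, block IKr with 10 µM E4031 for 30 minutes. Once the new baseline is stable, add JNJ303 with E4031 still present. True IKs block should have more effect with that reserve gone. Run 100 µM chromanol 293B, which does block the fish channel, as a comparator. Expect its percentage prolongation to roughly double and that of JNJ303 to stay similar.

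5. Have potency checked by voltage clamp in oocytes expressing zebrafish Kv7.1 with and without zebrafish KCNE1, since native channels may largely lack that subunit. Include any activator you intend to use.

Label a map IKs only if the waveform, E4031 and channel results agree. If the delay is early and phase 3 is unchanged, write that this suggests another target, whose identity is unknown. These expectations rest on few hearts, so use confidence intervals to show how large a phase 3 effect you could have missed. For now, your legend should say that JNJ303 prolongs APD80 and that this cannot be assigned to IKs.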